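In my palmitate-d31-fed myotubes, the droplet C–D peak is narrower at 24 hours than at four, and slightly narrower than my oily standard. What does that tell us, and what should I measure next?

Most likely, the labelled chains are becoming more ordered as palmitate-rich triglyceride accumulates in the droplets. Being slightly narrower than the oily standard fits a mostly liquid droplet with somewhat tighter packing or a small solid fraction. Width alone doesn't establish that, though, because it also reflects how uniform the chains' surroundings are. If you measured at room temperature, the ordering may have developed as the cells cooled.

I'd measure the same droplets at different temperatures next. Start with live cells kept at 37 °C, cool to room temperature, then rewarm, treating both time points and the standard alike. About 20 to 30 droplets across several myotubes per condition is a sensible start, repeated in three preparations. Narrowing already present at 37 °C is relevant to the living cells, whereas narrowing that appears only on cooling points to a composition difference that the cold reveals. In a fixed dish, continue towards 65 to 70 °C if your stage and objective allow, since palmitate-rich crystals can survive well above 37 °C. A distinct step in width indicates melting, while gradual broadening alongside the standard suggests a liquid throughout.

Collect the fingerprint region too, or check it in your existing spectra. A rising C–D area relative to the ester band near 1745 cm⁻¹ shows enrichment in labelled chains, and a falling 1655 cm⁻¹ band on the same scale suggests fewer unsaturated ones. If width tracks these ratios droplet by droplet, composition is the likely driver. A small C–D downshift would further support ordering.

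Before leaning on the small gap from the standard, check that it exceeds your repeat measurement scatter, using identical slit, grating and fitting settings. The weaker four-hour spectra are especially sensitive to baseline choice. If the gap holds and you want to score it, record the phospholipid DPPC-d62 alone and with increasing DOPC at room temperature, and check that the series overlays your droplets. Just adding more palmitic acid to oleic acid can give uneven mixtures that miss the ordered band shape.

If you have no heated stage, co-feed oleate at 1:1 with the same palmitate dose, which should reduce or prevent the narrowing. Triglyceride lipidomics would then show whether fully saturated species are building up.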